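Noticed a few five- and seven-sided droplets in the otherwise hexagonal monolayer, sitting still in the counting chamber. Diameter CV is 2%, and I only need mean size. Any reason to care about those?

No, they're normal, and you can go ahead and measure. Those droplets simply have five or seven neighbours instead of six. Even identical droplets pack with a few such defects, often as five and seven pairs or in lines where differently oriented hexagonal patches meet. They get trapped as the layer forms, and with a 2% CV and nothing moving, they don't suggest a problem with the emulsion.

Include them in the average like any other droplet. About 50 to 100 droplets across a few fields is plenty, giving a standard error of 0.2 to 0.3%. At that point, your pixel calibration and where you place the edge matter more than counting extra droplets, so use a stage micrometer calibration for that objective, focus on the equator, and leave out droplets cut by the image border.

The easiest way to get the diameter depends on how they look:

- If the outlines are round, fit circles. If they're also just touching, you can measure from the first centre to the eleventh along a straight row and divide by ten, which avoids judging the edge. Pick a row without defects for that shortcut.
- If the sides are slightly flattened against their neighbours, measure each area and use the equivalent circle diameter, since centre spacing will read low. If they're strongly polygonal, dilute with the same surfactant solution until they round up.

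Both assume the droplets are smaller than the chamber depth, commonly 100 µm. Larger ones get squashed and look too wide, so use a deeper chamber for those. Otherwise, note the mean, CV and number measured, and you're done.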